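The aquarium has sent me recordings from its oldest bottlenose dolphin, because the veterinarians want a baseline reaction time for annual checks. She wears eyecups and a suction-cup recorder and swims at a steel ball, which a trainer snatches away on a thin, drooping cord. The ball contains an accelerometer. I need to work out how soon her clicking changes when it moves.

A ball returns nearly the same echo whichever way it faces. Its sensor, however, feels the cord straighten and swivel it, possibly a tenth of a second early. That could rival her entire reaction time, though I must measure the gap on this rig.

I'll therefore line up her echoes click by click, converting delay to range as sound speed × delay / 2. Her clock starts at the tip of the sharp V where the ball stops nearing and begins receding. The accelerometer will tell me whether trainers pull equally hard each year.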